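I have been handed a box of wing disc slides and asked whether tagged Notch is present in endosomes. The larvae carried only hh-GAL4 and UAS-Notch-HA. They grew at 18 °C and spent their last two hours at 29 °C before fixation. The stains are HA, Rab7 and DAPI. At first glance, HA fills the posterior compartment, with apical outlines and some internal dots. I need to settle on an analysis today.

The two-hour shift makes me pause. When it lifts Gal80ts repression, that interval can produce isolated positive cells whose Notch is still in ER puncta near the nucleus, and I could mistake those for endosomes. But these animals have no Gal80ts. GAL4 is active at 18 °C too, so they have been making the protein for days, and warming started no fresh pulse. I will treat this as ordinary ongoing expression, threshold against the anterior compartment, and score HA overlap with Rab7 in individual optical sections.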